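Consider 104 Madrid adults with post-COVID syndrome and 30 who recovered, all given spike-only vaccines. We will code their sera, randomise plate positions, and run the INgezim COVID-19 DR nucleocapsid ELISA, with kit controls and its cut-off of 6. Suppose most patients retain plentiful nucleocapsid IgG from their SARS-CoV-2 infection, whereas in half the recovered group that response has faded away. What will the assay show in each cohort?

Nucleocapsid antibody originates from infection, since spike-only vaccines supply none of that antigen. It stays in serum through clotting and tolerates ordinary storage. In this double-recognition ELISA, it binds immobilised nucleocapsid, survives washing and captures enzyme-labelled nucleocapsid with a free binding site. Spike antibodies are washed away.

Antibodies to seasonal coronaviruses could enter at the capture step, because the nucleocapsids share some conserved sequence. To obscure the comparison, they would have to carry many otherwise negative sera over the cut-off. Overall similarity is modest, however, and nearly all adults have met these viruses, so that background is already present in the negative sera against which such cut-offs are set. An occasional false positive is possible, but around fifteen is implausible.

At detection, the bridge registers any antibody class and favours high-affinity antibody, so it can remain positive when an indirect IgG assay has turned negative. That matters for responses that have only dipped. Where the response has truly faded away, IgM and IgA are unlikely to sustain the signal, as they usually decline before IgG.

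Most of the 104 patients should therefore read above the cut-off of 6, many comfortably so. Roughly 15 of the 30 recovered adults should fall below it, with the remainder positive, giving that cohort lower seropositivity and probably a lower median index. Those negatives reflect waning antibody and do not mean that infection never occurred.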